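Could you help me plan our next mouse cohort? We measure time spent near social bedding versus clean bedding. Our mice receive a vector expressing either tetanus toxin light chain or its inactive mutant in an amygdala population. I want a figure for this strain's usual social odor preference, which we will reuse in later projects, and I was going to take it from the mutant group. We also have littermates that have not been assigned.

Give those littermates the same surgery with a matched vector encoding neither toxin, and test all three groups together. Use the toxin-free mean of (social time − clean time)/total time as your reference.

The inactive mutant can itself weaken behavior in flies, producing scores between normal and silenced levels. I cannot say whether it does so in these mouse neurons, but an underestimate would carry into every later project. Check by estimating the toxin-free minus mutant difference with a confidence interval. Meanwhile, regard the mutant score as possibly below normal.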